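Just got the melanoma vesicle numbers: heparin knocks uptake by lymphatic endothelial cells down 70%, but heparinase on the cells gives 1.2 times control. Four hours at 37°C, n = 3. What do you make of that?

Most likely, heparin is blocking something on the vesicles, and the cells don't need their own heparan sulfate to take them up. Heparin is highly charged and can interfere with several adhesive interactions, so the two results are compatible. I'd treat 1.2 times control as no clear change at n = 3 unless the paired replicates are very tight.

Before concluding that, rule out incomplete digestion or recovery. Heparan sulfate can return appreciably over four hours at 37°C if the enzyme was washed out. Stain with 10E4 straight after digestion and at four hours, or use labeled FGF2 binding. If removal was poor, use fresh heparinase I plus III at about 10 mIU/mL each for an hour in serum-free medium with calcium. Check the units, since one international unit is roughly 600 Sigma units.

The third possibility is that the relevant heparan sulfate is on the vesicles and binds a protein on the cells. Heparin would compete with that, while digesting the cells could free up sites and give a small increase.

One experiment should separate these. Compare mock treatment, digested cells, digested vesicles and heparin, reading both binding after an hour at 4°C and uptake after 30 to 60 minutes at 37°C. Clean the digested and mock vesicles by size exclusion and match their doses. If cell digestion now reduces the signal, the long incubation hid its contribution. If only vesicle digestion does, the chains are on the vesicles. If neither does despite verified removal, try integrin blockade, starting with α4β1 and its partner VCAM-1, then αv integrins, and chondroitinase ABC.

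Check particle size and fluorescence with and without heparin as well, since aggregation can lower apparent uptake, and use confocal stacks or a trypsin strip to distinguish surface signal from internalized vesicles. For now, I'd report the uptake as heparin-sensitive, with dependence on cellular heparan sulfate unproven.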